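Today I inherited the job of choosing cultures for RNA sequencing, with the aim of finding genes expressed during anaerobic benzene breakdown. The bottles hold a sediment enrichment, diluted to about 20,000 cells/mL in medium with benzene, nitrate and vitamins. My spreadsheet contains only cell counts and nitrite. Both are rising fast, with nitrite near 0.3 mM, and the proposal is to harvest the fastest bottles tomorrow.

Curves like these can arise when nondegraders grow first after dilution, apparently on the vitamins, while benzene sits untouched. Tomorrow's harvest would probably give me their transcripts, so I can't translate this nitrite into benzene turnover. The stage I want should come when nitrite accumulation slows and lags behind nitrate loss. I'll monitor both ions and harvest each bottle only once gas chromatography shows benzene declining relative to uninoculated controls. The vitamin explanation is tentative, so I'll test it with bottles lacking either vitamins or benzene.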